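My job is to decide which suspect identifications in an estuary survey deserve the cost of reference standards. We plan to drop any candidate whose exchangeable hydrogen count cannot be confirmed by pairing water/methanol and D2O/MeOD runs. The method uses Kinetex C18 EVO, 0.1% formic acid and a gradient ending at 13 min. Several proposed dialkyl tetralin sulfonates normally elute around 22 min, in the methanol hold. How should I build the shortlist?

My shortlist is only as good as the pairing. In deuterated eluent, these long-tailed anions can come out up to about 10 min early, as sharper peaks near the gradient's end, so matching at 22 min could discard correct candidates. I'll first compare dodecylbenzenesulfonate in both eluents by unscheduled full scan. If it advances, I'll try acquiring and matching from 11 min to beyond the normal times, adjusting that untested range to the standard. No sulfonate leaves my list until I've searched that earlier stretch for its unchanged negative-mode m/z.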